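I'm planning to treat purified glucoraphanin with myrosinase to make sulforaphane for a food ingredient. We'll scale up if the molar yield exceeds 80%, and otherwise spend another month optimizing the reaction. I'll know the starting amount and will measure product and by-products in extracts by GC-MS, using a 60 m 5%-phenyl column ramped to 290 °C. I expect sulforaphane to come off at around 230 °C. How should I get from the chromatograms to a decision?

Elution at around 230 °C is the detail to fix first. At that temperature, sulforaphane breaks down extensively inside this type of column, forming 3-butenyl isothiocyanate (3-BITC). The peak shrinks and a broad hump appears ahead of it, even with a cool inlet and transfer line. You could mistake that hump for a reaction by-product, and calibration cancels the loss only if standards and extracts lose the same fraction.

The effect is known from standards on a single instrument. Its size in your extracts is unsettled, and column condition might contribute, but plan for it.

1. Start the oven at 70 °C, climb at 10 °C/min to 150 °C and remain there for 60 minutes. Extend this until sulforaphane is fully out, then bake out. Don't compromise at 170 °C, where breakdown is still visible.
2. Run the inlet at 225 °C with a 20:1 split. Expect less than 1% breakdown there, versus roughly a fifth unsplit. If sensitivity demands splitless injection, use a 150 °C inlet, keep the hold and watch for column deposits.
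3. Keep the transfer line between 250 and 290 °C.
4. Add 2,6-dimethylphenyl isothiocyanate as internal standard to samples and calibrants, run them identically, and check extraction recovery with spiked samples.
5. Convert area ratios to total moles of sulforaphane. Divide by the starting moles of glucoraphanin and multiply by 100.

If you want shorter runs, first inject sulforaphane at your working concentration, with internal standard, three times under each oven program with everything else fixed. Follow 3-BITC at m/z 113. Keep the hold if it removes a hump or raises the ratio. Your ramp is acceptable if both traces lack a hump and the ratios agree within repeatability. This comparison won't reveal whether column condition is involved.

Unless your ramp passes, calculate the yield from the 150 °C runs, and scale up if it clears 80% by more than your measurement uncertainty.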